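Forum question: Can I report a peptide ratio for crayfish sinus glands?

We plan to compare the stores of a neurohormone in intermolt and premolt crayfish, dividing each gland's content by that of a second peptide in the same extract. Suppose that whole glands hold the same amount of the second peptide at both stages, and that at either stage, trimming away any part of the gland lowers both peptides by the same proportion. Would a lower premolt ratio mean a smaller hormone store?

Best answer: Yes. Such ratios become risky when a dissection can remove the hormone while sparing the reference. Shore crab pericardial organs raise that concern because ecdysis-triggering hormone is concentrated beside the branchiocardiac veins, whereas bursicon is widespread.

Your peptides fall together on trimming at both stages, so the reference tracks the very loss it must correct. If you lose a fifth of one, you lose a fifth of the other, and the ratio stays put. Divide hormone by reference for each gland, average within stages, and report the difference as a change in stores.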